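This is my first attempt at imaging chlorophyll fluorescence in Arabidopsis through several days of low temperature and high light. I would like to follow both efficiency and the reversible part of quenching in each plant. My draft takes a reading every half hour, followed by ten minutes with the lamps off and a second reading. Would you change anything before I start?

I would change both timings. Run the cycle every 60 minutes, because more frequent saturating pulses can markedly depress photosynthesis in cold plants, however small their share of the light seems. Cut the darkness to two minutes, which captures most fast relaxation with less risk of added stress. Otherwise, your protocol could create apparent cold damage.

These limits come from informal observations, so include equally chilled and illuminated plants read only before dawn. Compare Fv/Fm daily and ΦPSII once as the run ends, and slow the cycle if the hourly plants trail them.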